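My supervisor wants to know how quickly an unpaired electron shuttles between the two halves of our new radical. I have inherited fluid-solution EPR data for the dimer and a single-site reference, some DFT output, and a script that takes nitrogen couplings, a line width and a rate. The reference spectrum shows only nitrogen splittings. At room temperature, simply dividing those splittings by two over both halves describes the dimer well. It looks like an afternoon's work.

The line width input bothers me. The script treats it as fixed, but hidden proton structure will average as the electron moves. That narrowing can mask exchange broadening, so the easy room-temperature match could occur well short of the fast limit, with substantial proton couplings. Nitrogen alone may not get me through the series.

Could I just borrow protons from DFT? I need to test them first, because DFT can put too much spin on the linker. I will book frozen-solution ENDOR for the dimer and a linker-containing reference, check that they agree, and adjust the core spin fraction if the simulated ENDOR misses.

Next I will extend the script to exchange the strongest isotropic proton couplings too. Running it on the reference with negligible exchange gives a fresh residual width at each temperature and avoids double counting. I will lock those widths before optimizing k.

I still need near-infrared spectra to support hopping over delocalization. The cancellation argument is only an inference, so I will keep the original script's answers for comparison.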